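An unchanged cysteine peak is easily mistaken for an unchanged supply of free cysteine. When extracts are treated with N-ethylmaleimide, that reagent captures the free molecules and also those it draws away from pyruvate. Like any readout fed by two sources, the peak overstates the one you wanted, and does so reproducibly.

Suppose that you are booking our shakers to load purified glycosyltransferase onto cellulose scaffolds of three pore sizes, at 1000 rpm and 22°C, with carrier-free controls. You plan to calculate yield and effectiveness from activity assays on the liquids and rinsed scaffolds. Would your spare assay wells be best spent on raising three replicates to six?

Your depletion figure can have two sources as well, and replication won't separate them. Binding is the counterpart of free cysteine, while inactivation supplies the excess. The scaffold that does most damage could appear to load best.

Users should know that agitation with cellulose can inactivate enzyme left in solution even when carrier-free controls lose nothing. This can inflate yield about twofold and halve effectiveness. Spend the spare wells on protein assays of the starting solution and of each supernatant pooled with its rinses. Include buffer shaken with each scaffold as a blank, and inspect for precipitate. Rank yields by the fraction of protein removed. For effectiveness, divide each scaffold's measured activity by the activity expected from its bound protein at the starting specific activity.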